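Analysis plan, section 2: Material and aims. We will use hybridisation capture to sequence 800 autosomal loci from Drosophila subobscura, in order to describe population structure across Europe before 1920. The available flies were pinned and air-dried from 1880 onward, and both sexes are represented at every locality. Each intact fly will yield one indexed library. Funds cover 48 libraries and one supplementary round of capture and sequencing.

We will select males where possible. Even a 1 mg fly can supply enough DNA, and the larger females appear to preserve worse, possibly because they decay longer while drying. Capture cannot recover molecules already lost. The supplementary round will be reserved mainly for any females included, with expected weak libraries calculated as one third to one half of females plus one tenth of males. Because support is limited and varies among laboratories, we will compare insert length, mapped fraction and duplication between sexes within each collection before capture, and adjust accordingly.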